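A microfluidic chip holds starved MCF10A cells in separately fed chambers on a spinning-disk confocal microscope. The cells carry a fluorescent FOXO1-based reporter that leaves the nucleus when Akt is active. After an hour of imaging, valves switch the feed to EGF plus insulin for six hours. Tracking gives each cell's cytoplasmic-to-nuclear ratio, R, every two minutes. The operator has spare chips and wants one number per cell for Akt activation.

Most people would subtract the baseline from the first peak, since Akt activates within minutes. To see why this overstates Akt's contribution, consider what produces R.

The ratio reflects the balance of export and import, whichever kinase shifts it. As an approximation, write the change from baseline as

ΔR_vehicle(t) = A(t) + B(t),

where A depends on Akt and B does not. B probably comes from other kinases, whose identities are unconfirmed. Both terms begin with stimulation, so baseline subtraction leaves B intact. Full Akt inhibition removes A, giving ΔR_inhibitor(t) ≈ B(t). The inhibitor-resistant fraction is therefore

f(t) = ΔR_inhibitor(t) / ΔR_vehicle(t) ≈ B / (A + B).

The response represents Akt only when f approaches zero. With these cells and growth factors, that takes about an hour. Expect inhibited cells to rise briefly and then settle low, while vehicle cells remain high. The procedure follows from this.

1. Run an unstimulated chamber beside stimulated chambers pretreated with vehicle, MK2206 or ipatasertib, using the lowest fully effective doses.
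2. Calculate f from population median changes, and open the scoring window once it stays near zero for both drugs. Lacking controls, discard at least 60 minutes, preferably 90.
3. End dividing cells' traces about 75 minutes before the sharp mitotic drop, because shape changes also alter R.
4. Calculate each score as median R over a shared window, such as 90-360 minutes, minus median R over the 30-60 minutes preceding the switch.
5. Confirm that inhibited cells score near or below unstimulated cells, and that inhibitor delivered during the plateau lowers R.
6. Look for bunching at a ceiling, which can last 4-8 hours. If it appears, reduce the stimulus or record longer.

The timing of B must be remeasured for another reporter, cell line or stimulus. For first-hour activity, measure Akt or PRAS40 phosphorylation.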